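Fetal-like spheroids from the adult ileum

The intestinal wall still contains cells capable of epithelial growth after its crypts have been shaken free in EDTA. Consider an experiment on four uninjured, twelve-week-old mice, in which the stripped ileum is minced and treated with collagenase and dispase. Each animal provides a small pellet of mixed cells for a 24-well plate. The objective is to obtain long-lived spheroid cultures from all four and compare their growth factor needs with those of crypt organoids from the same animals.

Standard organoid practice would embed each pellet directly in Matrigel, yet with this material only about a third of mice then produce spheroids. The blanks resemble natural variation but are largely preventable. Cells that first attach on top of the gel grow from most or all animals, possibly because spreading mimics injury, although that is unproven.

Begin with a bed of 150–200 µL Matrigel, solidified at 37°C. Apply the washed cells in about 250 µL of liquid EGF/Noggin/R-spondin (ENR) medium. The suspension must be liquid medium, since cells held in gel cannot settle onto the bed. After one hour at 37°C in 5% CO2, carefully take off the fluid and debris. Cover with 100–150 µL Matrigel, allow it to solidify, and supply 500 µL ENR with 10 µM Y-27632.

Move to basal medium two days later, renewing it every other day. Clear cysts appear at about six days and can be passaged into conventional domes once expanded.

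The yield advantage has been described by a single laboratory. Plating part of one digest each way will show whether it holds locally.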